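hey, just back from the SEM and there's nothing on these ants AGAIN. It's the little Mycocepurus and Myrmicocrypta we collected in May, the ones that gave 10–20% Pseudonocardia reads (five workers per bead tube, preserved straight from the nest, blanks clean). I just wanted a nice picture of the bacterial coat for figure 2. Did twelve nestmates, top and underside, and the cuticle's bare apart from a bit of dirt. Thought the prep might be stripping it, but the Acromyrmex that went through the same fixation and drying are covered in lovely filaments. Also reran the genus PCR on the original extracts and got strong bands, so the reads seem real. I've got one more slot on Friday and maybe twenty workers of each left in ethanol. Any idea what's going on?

My best bet is that the Pseudonocardia is in the gut, so your reads and your SEM are both right. Early-diverging attines like these tend to carry it internally, with little or none on the cuticle, and bead beating whole workers mixes the two. Gut and cuticular strains have nearly identical 16S, so neither the reads nor the genus PCR can tell you where the cells were. Your Acromyrmex control makes stripping during fixation or drying unlikely.

The gut pattern may not hold in every population, so check yours before Friday. Take about six workers per species and extract the dissected gut (or gaster), propleural plates and remaining body separately. Remove the plates first with clean tools to keep gut contents off them. Run your genus assay, ideally as qPCR since endpoint bands say little about numbers, with a blank and Acromyrmex plates for comparison. I'd expect positive guts and little or nothing on the plates. Keeping individuals separate also reveals patchy carriage, as one loaded ant could supply a whole pool's reads. Spin down and test some storage ethanol as well, especially if the Acromyrmex were stored differently, in case material came off in the tube.

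Then follow the signal:

- If it's in the gut, there's probably no coat to photograph. I'd spend the slot on the old stubs and save the remaining ants for FISH on gaster sections, using a far-red label to reduce trouble from cuticle autofluorescence.
- If it's on the plates, the cells may be sparse or tucked away in pits, in folds or under that dirt. Image four or five of the palest, youngest workers per species, from several nests if possible, without sonicating. Remove the forelegs and head to expose the plates and leg bases, then search at 5,000 to 10,000 times and about 3 to 5 kV. Any filaments could be other Actinobacteria, so you'd need FISH to name them.
- If it's in the remaining body, try the leg bases and the infrabuccal pocket, where groomed material collects.

Figure 2 could then show where the bacteria are, perhaps with the bare cuticle beside your Acromyrmex and the tissue results. I'd avoid calling them cuticular on the strength of whole-ant reads.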